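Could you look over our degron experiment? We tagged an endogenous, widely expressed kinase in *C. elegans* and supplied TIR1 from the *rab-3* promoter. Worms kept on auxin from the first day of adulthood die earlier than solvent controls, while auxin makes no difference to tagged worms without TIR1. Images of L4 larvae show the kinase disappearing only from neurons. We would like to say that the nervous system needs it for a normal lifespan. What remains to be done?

Repeat that imaging in old animals. Transgenes using *rab-3* can switch on in the intestine around adult day 5, so TIR1 could be removing gut kinase for most of your assay. Worms without TIR1 cannot expose this. Onset may differ between constructs, so measure the tagged kinase in neurons and intestine on days 1, 5 and 10, with and without auxin, using untagged worms of equal age for autofluorescence. Also test lifespan with intestinal TIR1. Unless depletion stays neuronal or you exclude the gut independently, attribute the effect to neurons, intestine or both.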